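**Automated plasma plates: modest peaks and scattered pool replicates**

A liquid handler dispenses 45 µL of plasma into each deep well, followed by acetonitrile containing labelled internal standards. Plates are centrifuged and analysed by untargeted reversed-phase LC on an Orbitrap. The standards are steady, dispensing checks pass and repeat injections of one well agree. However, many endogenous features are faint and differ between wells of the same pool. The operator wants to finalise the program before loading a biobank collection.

**Likely cause.** Direct precipitation may trap hydrophobic metabolites on carrier proteins. Standards delivered in the solvent have not equilibrated with those proteins, so their steadiness does not exclude such losses.

**Remedy.** Program an acid addition ahead of the solvent, bringing the plasma itself to 1% formic acid by volume.

1. Divide the plasma volume by one less than the stock percentage. For 45 µL and a 10% aqueous stock, dispense 5 µL.
2. Mix for 30 seconds and keep the plate ice-cold. Schedule the dispensing so that every well has the same brief exposure.
3. Add four volumes of cold acetonitrile, here 200 µL, and mix for 30 seconds.
4. Chill for 30 minutes, centrifuge at 4 °C and transfer the supernatant. A conventional tube spin is 16,000 × g for 15 minutes. For plates, stay within their rating and confirm that the liquid clears.
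5. Give blank and pool wells the same additions.

**Shortcuts.** Doses below about 1% fall short, while raising the dose to 5% adds nothing. Acid in the collection plate or mobile phase arrives after the protein is gone and cannot replace this step. Acid premixed with the acetonitrile does work, with slightly poorer reproducibility.

**Verification.** The evidence comes from one laboratory and the mechanism is unproven. Prepare at least five pool wells with each program, acquire both polarities and calculate each feature's CV as 100 × standard deviation / mean. Switch if intensity increases, more features have CVs under 30% and under 5%, and priority analytes survive. Both polarities should gain signal, with precision improving chiefly in positive mode. A slightly shorter feature list is not a failure.

**Limits.** Some amino acids can lose signal. Very polar or acid-labile targets, lipidomics, and other solvents or matrices need separate validation. Use a single program for the entire collection.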